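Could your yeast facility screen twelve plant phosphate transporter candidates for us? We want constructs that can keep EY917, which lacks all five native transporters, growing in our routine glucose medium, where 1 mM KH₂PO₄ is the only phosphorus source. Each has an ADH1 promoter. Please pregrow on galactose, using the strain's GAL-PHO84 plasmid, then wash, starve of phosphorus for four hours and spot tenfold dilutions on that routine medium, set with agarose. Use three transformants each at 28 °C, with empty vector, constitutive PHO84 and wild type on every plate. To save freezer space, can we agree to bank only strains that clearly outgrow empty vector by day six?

Cells coming off galactose will carry Pho84 protein and stored polyphosphate, and four hours of starvation may not exhaust either. They could divide several times on glucose without a working plant transporter. The empty vector cells have the same history, however, so their spots will show how much growth that inheritance buys. Over six days and a tenfold dilution series, sustained growth should separate clearly from a few residual divisions. Glucose represses the GAL promoter, and any leak is likewise shared with the control.

The plates differ from your routine medium only in being set with agarose, which brings much less contaminating phosphate than ordinary agar can. Whatever trace remains is small beside 1 mM and is available to every spot. A spontaneous suppressor could make one transformant look positive, but it would usually give scattered colonies and is unlikely to do so consistently across three. Wild type will show that the medium supports growth, and constitutive PHO84 will show that a plasmid can rescue this strain after the same handling.

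The more serious question is what gets thrown away. A plant protein may fold or reach the membrane poorly in yeast, prefer another pH, or have too low an affinity to support growth at 1 mM. A real transporter could therefore look just like empty vector. That would matter if you were cataloguing transport activity, but you want constructs that sustain EY917 in this particular medium, and the screen tests exactly that. A candidate that works only under other conditions would not meet your need, nor would one too weak to show an advantage in six days. The negatives should simply not be read as proof that those proteins cannot transport phosphate.

So yes, we can screen all twelve as you describe and bank only the strains that clearly outgrow empty vector by day six.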